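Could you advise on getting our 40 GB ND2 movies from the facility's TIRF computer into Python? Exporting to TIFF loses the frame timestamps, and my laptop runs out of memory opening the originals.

Use the nd2 Python package, which reads frames on demand from the originals and gives you the timestamps. Install it with `pip install nd2 pandas`, then run:

```python
import nd2
import pandas as pd

with nd2.ND2File("movie.nd2") as f:
    print(f.sizes)
    pd.DataFrame(f.events()).to_csv("times.csv", index=False)
    movie = f.to_dask()
    for start in range(0, f.sizes["T"], 50):
        block = movie[start:start + 50].compute()
        # Analyze this block here.
```

This assumes that time is the first axis, which the printed sizes will confirm. The timestamps are in the "Time [s]" column. Plot their differences once to catch pauses or dropped frames. Avoid a plain `nd2.imread()` or `f.asarray()`, since both load the whole movie.

Copy the files to an external SSD, because reading over a network is often slow. Format it as exFAT if you move between Windows and Mac, as FAT32 can't hold files over 4 GB. For browsing, pass the Dask array to napari. For stationary spots, find positions on a short average and save only their intensity traces.

If a file won't open, use Bio-Formats in Fiji with "Use virtual stack" checked. You can also keep your TIFF exports, read them page by page with tifffile, and export the frame times separately from NIS-Elements.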